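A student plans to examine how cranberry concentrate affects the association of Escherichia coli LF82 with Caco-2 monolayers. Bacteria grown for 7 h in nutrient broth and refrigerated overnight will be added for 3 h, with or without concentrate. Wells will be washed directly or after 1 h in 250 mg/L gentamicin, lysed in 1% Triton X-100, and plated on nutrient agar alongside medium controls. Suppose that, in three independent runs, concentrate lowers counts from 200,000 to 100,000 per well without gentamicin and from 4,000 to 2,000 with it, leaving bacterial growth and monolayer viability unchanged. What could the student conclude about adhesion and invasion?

Colony counts measure viable bacteria that remain after washing and survive lysis. Without gentamicin, they include both surface-bound and internalised bacteria. With gentamicin, they represent the protected, essentially intracellular population. Subtraction gives about 196,000 adherent bacteria in control wells and 98,000 with concentrate.

Killing by Triton could lower both counts, but the outer membrane of E. coli makes it tolerant of brief exposure to 1% Triton X-100. A constant fractional loss would also cancel between treatments. To create this result, the detergent would have to kill an extra half of the cranberry-exposed bacteria after the concentrate had been washed away, which is unlikely. Growth inhibition or loss of host cells could give the same signal, but unchanged growth and monolayer viability argue against both.

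The remaining question is what would appear if the concentrate had no effect on entry itself. Half as many bacteria would attach, the usual fraction would enter, and the protected count would halve too. That matches the observations exactly: 4,000 of 200,000 and 2,000 of 100,000 are both 2%. An additional block on entry would have pushed the treated count below 2,000.

The student can conclude that the concentrate reduces LF82 adhesion by about 50%, with a proportional 50% fall in intracellular bacteria, under conditions that impair neither bacterial growth nor monolayer viability. Invasion efficiency per associated bacterium is unchanged, so reduced attachment is sufficient to explain the lower invasion count, with no evidence of a separate effect on entry.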